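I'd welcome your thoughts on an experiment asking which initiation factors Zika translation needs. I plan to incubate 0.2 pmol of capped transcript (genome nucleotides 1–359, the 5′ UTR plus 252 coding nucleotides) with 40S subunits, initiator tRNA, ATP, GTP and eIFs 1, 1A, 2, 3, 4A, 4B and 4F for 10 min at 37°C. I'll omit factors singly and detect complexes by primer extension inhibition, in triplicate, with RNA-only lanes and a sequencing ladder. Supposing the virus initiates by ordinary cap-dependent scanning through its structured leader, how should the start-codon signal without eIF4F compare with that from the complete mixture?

Your fragment lacks the 3′ end, so it is worth asking whether it retains what determines eIF4F dependence. It has the cap, the whole leader of about 107 nucleotides and the structures just beyond the start codon. A 48S complex reaches only about 15–17 nucleotides into the coding region, leaving over 200 for priming and extension. Distant sequences could modulate initiation in the full genome, but removing them does not give a scanning ribosome a way around the structured 5′ end.

The omission could also be incomplete, since native eIF3 can carry some eIF4F. Assuming a 20 μl reaction, your RNA is about 10 nM, against typical factor concentrations of roughly 100 nM or more. Contamination at 1% in 3 pmol of eIF3 would supply 0.03 pmol, enough for about 15% of the RNA in one round. That could leave a faint band, but erasing the difference would take heavier contamination or efficient recycling. A surprisingly strong band would justify blotting for eIF4G.

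Nothing is likely to run out with the usual excess of subunits and factors, and ATP at around 1 mM exceeds the RNA roughly 100,000-fold. Scanning this leader should take seconds to a minute or so, comfortably within ten minutes. Unassisted loading would have to be fairly efficient to catch up in that time, and eIF4A and eIF4B work poorly on a structured end without eIF4G to recruit and stimulate the helicase.

I would expect a clear toeprint about 15–17 nucleotides downstream of the A of the AUG with the complete mixture, and a much weaker or absent one without eIF4F, close to the RNA-only background. The full-length extension product should rise correspondingly, while stops caused by RNA structure persist.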